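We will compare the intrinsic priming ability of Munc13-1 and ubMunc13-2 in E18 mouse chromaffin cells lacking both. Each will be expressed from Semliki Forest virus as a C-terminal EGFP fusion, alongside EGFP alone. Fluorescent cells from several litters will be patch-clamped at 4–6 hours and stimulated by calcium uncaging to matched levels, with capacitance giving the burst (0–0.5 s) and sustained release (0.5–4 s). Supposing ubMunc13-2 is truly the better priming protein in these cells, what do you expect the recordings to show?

Let's sketch what each part of the trace measures. Uncaging raises calcium throughout the cell and bypasses calcium channels, so with matched levels the burst mainly counts vesicles that were already primed. The sustained phase reports vesicles that prime and fuse while calcium stays high. A better priming protein should increase both, and the knockout background removes competition from the endogenous versions.

Could protein amount mislead us? The constructs share a vector, a tag and an expression window, and both proteins are roughly 200 kDa before tagging. Their levels could still differ, but Semliki Forest virus drives strong expression, probably well above endogenous levels, where secretion should become less sensitive to dose. To hide or reverse a clear intrinsic advantage, we would probably need a consistent several-fold excess of Munc13-1, and nothing here suggests one. Since each molecule carries one EGFP, we can also record fluorescence at fixed settings and compare cells of similar brightness.

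Could both constructs hit a ceiling by exhausting the vesicles? At roughly 1 fF per vesicle, a response of several hundred femtofarads uses several hundred vesicles, out of a store of thousands. A very large response might flatten late in the trace and narrow the gap in sustained release, but it is unlikely to erase the difference across both phases.

We therefore expect ubMunc13-2 cells to show the largest burst, the steepest sustained rise and the greatest total capacitance increase at 4 seconds. Munc13-1 should give a smaller rescue, and EGFP alone should leave only low residual secretion. The burst time constants should be broadly similar once we normalise for amplitude, because priming mainly changes how many vesicles are ready, with little effect on how fast each fuses. At comparable fluorescence, that pattern would support ubMunc13-2 being the intrinsically better priming protein in these cells.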